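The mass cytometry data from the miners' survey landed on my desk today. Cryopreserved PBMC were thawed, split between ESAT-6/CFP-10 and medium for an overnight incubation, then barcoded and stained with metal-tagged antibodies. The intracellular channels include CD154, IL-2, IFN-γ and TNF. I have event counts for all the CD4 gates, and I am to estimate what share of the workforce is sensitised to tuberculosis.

The natural first move is to count miners with more CD154 in peptide than in medium. But high CD154 background arises in the culture, so metal tags will not cure it. Its noise and any non-specific activation outlast subtraction and could inflate my estimate badly.

After looking at each channel's unstimulated level, I will build one gate for CD4 cells positive for any of the three cytokines. I will compare positive and total counts within each pair using MIMOSA, or one-sided Fisher's tests with Benjamini–Hochberg adjustment. A miner counts only if the false discovery rate is 0.01 or lower and stimulation at least triples the frequency. Some weak responders will slip through, which I must mention.

I will keep cells with only CD154 out of the estimate and describe them as unresolved. The case against them is slender, and not every lab sees the problem. To check ours, I will ask for identically processed samples from miners with known interferon-gamma release assay results, and see which gate tells positives from negatives.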